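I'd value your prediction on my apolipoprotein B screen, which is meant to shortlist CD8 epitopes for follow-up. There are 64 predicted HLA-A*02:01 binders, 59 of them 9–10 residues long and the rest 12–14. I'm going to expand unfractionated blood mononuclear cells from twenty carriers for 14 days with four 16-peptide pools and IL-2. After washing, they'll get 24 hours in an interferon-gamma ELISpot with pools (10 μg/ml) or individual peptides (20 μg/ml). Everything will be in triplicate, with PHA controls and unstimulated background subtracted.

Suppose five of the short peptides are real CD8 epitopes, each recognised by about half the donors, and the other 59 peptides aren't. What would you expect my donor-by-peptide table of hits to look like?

My first question is what else differs between a peptide well and its background well. Peptide could stimulate CD4 cells too, and since the ELISpot doesn't identify the secreting cell, subtraction wouldn't remove those spots. Fourteen days of expansion and 20 μg/ml peptide would give weak responses some opportunity.

But I have to weigh that against length. Class II molecules bind a nine-residue core and usually need flanking residues for stable binding and good recognition, so 9–10-mers are generally poor CD4 stimuli. To rival a true epitope, one would have to work in something like ten donors with differing class II types. That seems unlikely for short self peptides selected for A*02:01 binding, which all your donors share. The five 12–14-mers are more credible CD4 antigens, but they are a small, identifiable group, and nothing here suggests they would be widely recognised.

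I also wonder about cells still secreting after expansion. That activity should appear in both stimulated and unstimulated wells, so it should largely cancel if each background comes from the same donor's same pool culture, with matched solvent. High background could hide weak responses or produce isolated borderline hits, but it shouldn't repeatedly favour the same peptide across donors.

I therefore expect a mostly empty table with five clear columns, each positive in roughly ten of twenty donors, perhaps seven to thirteen, or slightly fewer if weak responses are missed. That is about 50 true hits among 1,280 entries. If recognition is independent, most donors will respond to two or three of the five, and their corresponding pools should be positive. Elsewhere I expect sparse hits, possibly a few more among the longer peptides. The screen should give you the right shortlist, and CD8 depletion or intracellular staining during follow-up can confirm the responding cells, particularly for any long peptide.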